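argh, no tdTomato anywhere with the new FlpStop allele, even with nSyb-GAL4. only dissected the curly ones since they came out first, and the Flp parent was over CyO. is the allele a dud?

Probably not, because you've most likely dissected the flies with no Flp. If that parent was Flp over CyO, each offspring got either the Flp chromosome or the balancer, and the curly ones got the balancer. Without Flp, the cassette never inverts, so there's no tdTomato even with nSyb-GAL4.

Dissect five to ten straight-winged siblings, selecting against any other balancers so that they also carry the driver and the FlpStop allele. Image a couple of curly ones alongside as your negative control. If the other parent also carried CyO, some curly flies could have Flp, but the straight-winged class is still the one you want. Score wings once they've fully expanded, and take care if you raised them at 18°C, where the curl can be subtle.

Keep collecting for several more days, since the class you want may emerge later. If it never appears, disrupting the gene in all neurons may be lethal, which would suggest that the allele works. In that case, look at larval brains or use a more restricted driver. Pick one for cells that express the host gene, since a good allele can stay dark where that gene is off, possibly because the reporter is silenced with it. Even nSyb-GAL4 may therefore label only a subset of neurons.

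If the right flies are also completely dark, check the Flp first. UAS-Flp should work with nSyb-GAL4 alone, whereas hs-Flp needs a heat shock, typically 30 to 60 minutes at 37°C during larval stages. Crossing your driver and Flp to a known flip-out reporter tests both at once. Let the adults age three to five days and stain with anti-DsRed in case the signal is just weak.

After that, run PCR on heads with primers specific to each cassette orientation. No cassette in either orientation means a stock or crossing problem, while only the starting orientation points to Flp or the FRT sites. An inverted band with no staining despite a working driver points to poor tdTomato expression at that site. I'd only sequence the cassette or try an independent line once the controls work and the right genotype still fails.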